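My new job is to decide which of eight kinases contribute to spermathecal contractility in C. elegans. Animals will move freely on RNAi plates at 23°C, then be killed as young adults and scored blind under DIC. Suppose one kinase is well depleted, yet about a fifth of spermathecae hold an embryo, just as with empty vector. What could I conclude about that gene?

I would have removed one contributor and looked only at the net result. Any parallel route could hold that result steady and make my target seem idle. Immunologists meet this when certain adjuvants suppress cultured T cells through both nitric oxide and a prostaglandin: blocking nitric oxide barely helps, since the prostaglandin goes on suppressing.

My net result is embryo exit, and the parallel route is possibly pressure from the moving body. Writing "not required" could therefore bury a real regulator. I could say only that the knockdown doesn't raise occupancy in moving animals.

Normal occupancy is compatible with most transits failing under immobilization, so I need movies before dropping the kinase. I'll hold live young adults on 5% agarose with 0.05 µm beads and film first ovulations for up to 30 minutes, counting unfinished transits as failures. I'll compare timings with identically mounted controls, and failures by Fisher's exact test. Since the knockdown might simply be sensitive to mounting, I'll describe any defect as occurring under immobilization.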